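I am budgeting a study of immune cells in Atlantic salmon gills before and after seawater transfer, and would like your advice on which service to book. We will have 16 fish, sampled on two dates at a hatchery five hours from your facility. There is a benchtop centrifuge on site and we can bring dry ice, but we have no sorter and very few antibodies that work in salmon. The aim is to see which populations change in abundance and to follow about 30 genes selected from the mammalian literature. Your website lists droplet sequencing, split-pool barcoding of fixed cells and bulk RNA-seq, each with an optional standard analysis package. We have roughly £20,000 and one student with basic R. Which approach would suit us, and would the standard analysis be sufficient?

I would book split-pool barcoding of fixed cells, and budget for custom analysis. You can fix at the hatchery and barcode both dates together. Standard droplet sequencing would mean transporting or freezing live cells, with selective losses, while bulk RNA-seq cannot cleanly separate changes in abundance from changes in expression.

Assuming eight fish per date, keep each separately barcoded and aim for about 5,000 cells per fish at 25,000 to 30,000 reads per cell. As planning figures, pending a quote, allow £13,000 for kits and sequencing, £2,000 for a pilot and travel, and £5,000 for analysis. If necessary, cut cells before fish.

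Bleed the fish well, dissociate the same gill arch each time, and enrich leukocytes over 34%/51% Percoll, since epithelium and nucleated red cells would otherwise consume your reads. Fix, freeze as the kit directs and transport on dry ice. Rehearse on spare fish, checking that the centrifuge has a swing-out rotor and can run without its brake. Also save an arch in RNAlater and another for histology, as enrichment only gives relative abundances. If pilot recovery is poor, bulk RNA-seq is your fallback.

Standard analysis is unlikely to suffice. Salmon immune cells need manual annotation, and genome duplication means many of your 30 genes will have several copies, while others may lack an orthologue. Map these before booking. With help on annotation, your student can use Seurat, propeller for proportions and edgeR for pseudobulk expression, treating each fish as the replicate. If possible, include fish kept in freshwater until the second date, to separate salinity from time.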